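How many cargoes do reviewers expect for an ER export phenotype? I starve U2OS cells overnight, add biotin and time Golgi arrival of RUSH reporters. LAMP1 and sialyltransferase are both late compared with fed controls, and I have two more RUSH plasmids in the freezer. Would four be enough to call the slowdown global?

No, because all four depend on biotin uptake and unhooking, which starvation might itself slow. Add a differently released cargo, such as a self-aggregating FKBP fusion freed with 50 µM synthetic FKBP ligand. Also follow an endogenous cargo with no trigger, for example by measuring how quickly new puncta of SNAP-tagged ERGIC-53 brighten. Both can look normal after long starvation while RUSH remains late. That may vary between lines, so compare yours fed and at 2 and 24 hours. Say "global" only if all three assays slow down.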